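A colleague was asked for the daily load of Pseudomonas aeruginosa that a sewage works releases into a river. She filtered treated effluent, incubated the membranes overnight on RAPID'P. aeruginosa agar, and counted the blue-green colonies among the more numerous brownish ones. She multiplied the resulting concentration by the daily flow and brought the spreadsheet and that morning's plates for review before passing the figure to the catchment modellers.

Most people would start with the blue-green colonies, as the manufacturer directs. In effluent, however, those are mainly other species, and most P. aeruginosa are brown-tinged, so her load is probably much too low. She should restreak every blue, green, brown or mixed colony directly on the same agar for 21 ± 3 hours at 41.5 °C. Around a quarter should fail, though her plant may differ, while nearly all true colonies will regrow. The load is then the number regrowing in those colours, divided by litres filtered, multiplied by litres discharged daily.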